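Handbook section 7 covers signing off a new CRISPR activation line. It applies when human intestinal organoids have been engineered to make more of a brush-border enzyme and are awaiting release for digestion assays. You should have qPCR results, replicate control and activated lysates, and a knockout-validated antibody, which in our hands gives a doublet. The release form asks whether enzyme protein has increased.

1. Image both bands within their linear ranges, because saturation conceals change.
2. Divide each band's loading-normalized intensity by its own control mean. Knockout validation does not guarantee that both respond, so the strongest band or the sum can mislead. In Cnr1-activated mouse neurons, for example, Immunogenes anti-CB1 shows a faint ~45 kDa band climbing about two- to fivefold beside a static, dominant ~33 kDa band.
3. Identify your responsive band in a pilot and verify it in fresh organoids, because findings vary between labs and targets.
4. Record both bands, so that reviewers see any disagreement.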